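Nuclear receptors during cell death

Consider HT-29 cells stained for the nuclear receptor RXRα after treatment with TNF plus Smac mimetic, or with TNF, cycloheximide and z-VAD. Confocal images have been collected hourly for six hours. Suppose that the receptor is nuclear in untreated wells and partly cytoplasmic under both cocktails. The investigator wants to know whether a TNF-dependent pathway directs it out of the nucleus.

Similar images can conceal different processes. The receptor RARγ illustrates this: TNF plus Smac mimetic releases it while RARα stays nuclear, whereas TNF, cycloheximide and z-VAD release both. That evidence rests largely on representative images from different cell types, so make the comparison within your own line.

Stain a similarly sized nuclear paralog, such as RXRβ, under every cocktail, with matched labeling and times that precede rupture. Substitute an unrelated soluble nuclear protein if the paralog shares the regulation. Histones and lamins will not serve, because leaky nuclei can retain them.

From background-subtracted integrated intensities, divide cytoplasmic signal by cytoplasmic plus nuclear signal. Compare changes with untreated variation, and confirm by fractionation. For each cocktail, report selectivity relative to the comparator only if RXRα moves alone. If both move, report nonspecific release, reserving the word leakage for a direct test with an inert nuclear reporter.

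Follow selective release with single ingredients, inhibitors and genetics before naming a pathway. Assess function separately through depletion and rescue with a cytoplasm-restricted mutant.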